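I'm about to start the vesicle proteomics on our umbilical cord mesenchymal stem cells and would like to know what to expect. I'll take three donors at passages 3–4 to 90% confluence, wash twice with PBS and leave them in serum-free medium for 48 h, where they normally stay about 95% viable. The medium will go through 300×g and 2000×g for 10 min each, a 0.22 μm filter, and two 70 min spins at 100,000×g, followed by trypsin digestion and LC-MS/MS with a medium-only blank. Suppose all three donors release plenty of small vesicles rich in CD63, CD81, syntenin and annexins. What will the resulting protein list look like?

The mass spectrometer will report peptides from everything in your pellet, whether or not it belonged to a vesicle. Without any vesicles, you would still get a list of matrix, cytoskeletal and serum proteins, but little enrichment of CD63, CD81 and syntenin.

Dead cells are one source of that background, since small membrane fragments and ribosomes can pass the filter and pellet. To dominate, they would have to rival your plentiful vesicles after clearing and washing. At 95% viability, with most large debris removed and much released protein staying soluble, that is unlikely. Expect some histones, ribosomal proteins and organelle proteins, and compare calnexin, GM130 and mitochondrial markers with cell lysate to gauge their contribution.

Secreted matrix and residual growth serum will probably contribute more. These cells make abundant fibronectin and collagen, which can bind vesicles or sediment alongside them. Serum proteins retained on the cells can also emerge after washing, and a medium-only blank will miss them. Include bovine sequences in the search if you used fetal bovine serum.

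You should get a recognisable small-vesicle proteome of roughly several hundred to a few thousand proteins, largely shared among donors. Expect annexins, syntenin, CD63, CD81, ALIX, TSG101, Rabs, integrins, CD44, CD73 and CD90, alongside abundant actin, glycolytic enzymes, chaperones and matrix proteins. The tetraspanins may rank modestly because they yield few good tryptic peptides, so solubilise the pellet thoroughly before digestion. Describe the list as a small-vesicle-enriched fraction, and use a density gradient or protease protection before calling any particular protein cargo.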